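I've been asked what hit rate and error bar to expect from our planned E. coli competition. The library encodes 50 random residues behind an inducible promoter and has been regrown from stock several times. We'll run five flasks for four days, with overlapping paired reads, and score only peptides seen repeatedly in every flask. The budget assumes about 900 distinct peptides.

Sequencing noise is the obvious worry, but overlapping reads and repeated detection in five flasks should dispose of stray miscalls.

What bothers me more is using the length of a list as a sample size when its entries have had time to reproduce. Descent with small changes creates new entries without creating new trials. Filters for reliability let them through, because they really exist.

Each regrowth gives our peptides a chance to acquire mutant siblings, which would then be inoculated into every flask. One such family can account for a fifth of a dataset. If it wins, the rate is inflated, and if it loses, the rate is deflated. I can't predict which, but I should expect an error bar based on 900 to promise too much precision.

So I won't quote a rate until I've counted families. I'll compute all pairwise Hamming distances, flanks included, expecting strangers near 47 mismatches and siblings near zero. I'll cluster by single linkage across cutoffs from about 5 to 30, pick one on the plateau, and see how many hits the biggest clusters hold. The member with the highest 1/SE², whatever its fitness, will stand for each family. The rate and interval will come from those representatives, with both sequence and family totals reported.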